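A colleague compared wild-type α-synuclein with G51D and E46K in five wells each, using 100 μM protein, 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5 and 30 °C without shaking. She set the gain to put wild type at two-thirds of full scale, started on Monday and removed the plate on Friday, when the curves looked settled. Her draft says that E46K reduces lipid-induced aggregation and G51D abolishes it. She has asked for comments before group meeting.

Friday falls well inside the lag expected of G51D, which can last around eight days. E46K, meanwhile, can pause between rises and make its last climb at about two weeks. Either may eventually exceed the wild-type signal some 50-fold, so the draft supports a statement about early kinetics only.

She should rerun with 600 h programmed and should not stop before 400 h, or while any variant has yet to rise and flatten. The gain must also come down until wild type uses less than 1% of the range. Her current setting would clip a late rise into a convincing plateau.

Extra wells should go to circular dichroism and electron microscopy at 200, 400 and 600 h, with a time-zero spectrum for reference. That includes wild type, whose fibrils can widen without brightening.

The revision should list each transition's midpoint and height, rank the proteins at several matched times and flag unfinished wells. The expected timings derive from a single laboratory, so she should confirm hers with independently purified protein.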